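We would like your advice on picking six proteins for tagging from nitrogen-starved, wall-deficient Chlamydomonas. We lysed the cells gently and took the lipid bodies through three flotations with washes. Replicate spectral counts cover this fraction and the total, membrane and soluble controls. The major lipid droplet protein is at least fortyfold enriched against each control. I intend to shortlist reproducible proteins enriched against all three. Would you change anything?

Go ahead with your enrichment shortlist. Ratios become misleading in crude, harshly disrupted preparations where even an abundant, genuine coat protein shows no enrichment, and abundance must then qualify candidates by itself. Your marker is at least fortyfold enriched against every control, so your fractionation clearly distinguishes the coat from the background.

Compare normalized, length-corrected counts with each control separately, retain consistently enriched proteins, and choose six with solid peptide support, since ratios from very few spectra are unstable. Then confirm each tagged protein against a neutral lipid stain as usual.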